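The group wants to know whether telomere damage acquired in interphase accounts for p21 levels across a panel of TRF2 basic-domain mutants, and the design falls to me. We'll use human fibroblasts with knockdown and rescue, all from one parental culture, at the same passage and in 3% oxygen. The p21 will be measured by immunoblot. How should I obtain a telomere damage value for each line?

Culture age would be the usual worry with p21, but these lines will share a parent and a passage number.

I should think harder about needing a value from one particular phase, when the clearest pictures come from the next. A later snapshot can substitute for an earlier one as long as new events take a while to get going. Across a panel of mutants in the protein that restrains those events, though, the delay may itself vary. The same sampling time would then mean different things in different lines.

My habit would be to count γH2AX-positive telomeres on spreads after 2 h of colcemid, inside the normal four-hour lag for mitotic deprotection. But some Ser62 substitutions apparently shorten the lag, while a phosphomimetic at nearby Ser65 still needs prolonged arrest. Some of my damage values could be inflated and others accurate. That could blur a real relationship with p21, or suggest that a line tolerates interphase damage it never had.

Since 2 h foci report interphase only for alleles with normal timing, I'll take every line's value directly from untreated interphase nuclei. I'll score 45 in each of three biological replicates, subtract that replicate's wild-type rescue mean, and plot p21 against the excess. First I must see that knockdown alone raises nuclear counts over control and that rescue suppresses them. Any 2 h spreads will be analysed separately, and a line that is high on those but normal in nuclei goes down as probable accelerated mitotic deprotection.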